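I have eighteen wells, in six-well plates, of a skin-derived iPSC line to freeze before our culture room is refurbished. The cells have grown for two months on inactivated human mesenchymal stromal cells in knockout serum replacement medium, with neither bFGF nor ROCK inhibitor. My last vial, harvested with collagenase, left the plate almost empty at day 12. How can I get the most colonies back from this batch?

Try freezing them as single cells. The advice to keep colonies in pieces depends on the culture system, and on your feeders it can cost colonies. Few individual cells survive, but you start with many more potential founders, and DMSO probably reaches them more evenly.

Wash with PBS, then give each well 1 ml of Accutase at 37°C until the colonies loosen, starting with nine minutes. Triturate gently, add 4 ml of medium, strain and count. After five minutes at 200 × g, freeze each well in one vial using your normal DMSO routine. Recover on new mesenchymal feeders, and resist rescuing a sparse plate with bFGF, which lowers recovery further as the dose rises.

The size of the benefit is uncertain, so first spend one well on each harvest method. Seed three recovery wells from each, using a twelfth of a vial apiece. At day 12, the mean count of undifferentiated, alkaline phosphatase-positive colonies times twelve is your yield. Bank by the better method, checking markers and karyotype because dissociation can favor abnormal clones.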